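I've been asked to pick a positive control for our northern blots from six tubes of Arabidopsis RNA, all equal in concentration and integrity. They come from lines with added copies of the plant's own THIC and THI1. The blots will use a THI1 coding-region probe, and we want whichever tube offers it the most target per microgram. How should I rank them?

Each tube holds message from two origins, which makes me pause, because a sum can conceal what one contributor is doing. In biofilm assays, dissolving all the stain together lets a heavy ring at the surface hide extra growth on the bottom. In these plants, native THI1 apparently drops as the pathway is boosted, so an active transgene can leave the total looking ordinary.

That may well have happened in my tubes. But it only misleads someone who infers transgene activity or thiamin content from the total. Our probe binds both messages, so their sum is exactly what I need. A tube with less native RNA really does offer less target.

I'll run ordinary qPCR with THI1 coding-region primers on equal RNA inputs, in triplicate, and take the tube with the most transcript.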